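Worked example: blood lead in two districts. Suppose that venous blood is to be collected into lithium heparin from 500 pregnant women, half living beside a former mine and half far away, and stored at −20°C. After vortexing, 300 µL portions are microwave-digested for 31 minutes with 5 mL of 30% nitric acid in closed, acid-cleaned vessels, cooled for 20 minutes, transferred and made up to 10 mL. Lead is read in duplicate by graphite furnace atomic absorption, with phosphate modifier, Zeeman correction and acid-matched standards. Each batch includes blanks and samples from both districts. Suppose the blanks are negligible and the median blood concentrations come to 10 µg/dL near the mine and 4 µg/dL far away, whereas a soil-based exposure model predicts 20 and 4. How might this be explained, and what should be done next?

Let's start with what differs between samples and standards. Our standards match the acid, but lack blood salts and skip digestion and transfer. Suppression or losses could therefore lower our readings, and neither blanks nor Zeeman correction would reveal that. However, we would need 50% recovery, which is implausibly poor for closed digestion with a phosphate modifier. It would also affect both districts: doubling gives us 20 and 8. A shared proportional error cancels in the ratio, leaving 2.5 against the predicted 5.

Could the response flatten only at higher concentrations? After roughly 33-fold dilution, our digests contain 3 and 1.2 µg/L, and the predicted value would give 6. These are too low for appreciable curvature. Low-end noise is likelier, but would hardly halve a median.

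So we most likely have a model that overestimates the mine's contribution, predicting an excess of 16 µg/dL where we find 6. Mine lead may be locked in poorly absorbed minerals such as galena, or the women may ingest less soil than assumed. Next we should measure soil and house-dust lead bioaccessibility, assess actual contact and refit the model, confirming recovery with certified blood as routine quality control. Meanwhile, 10 µg/dL in pregnancy warrants exposure reduction and clinical follow-up.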